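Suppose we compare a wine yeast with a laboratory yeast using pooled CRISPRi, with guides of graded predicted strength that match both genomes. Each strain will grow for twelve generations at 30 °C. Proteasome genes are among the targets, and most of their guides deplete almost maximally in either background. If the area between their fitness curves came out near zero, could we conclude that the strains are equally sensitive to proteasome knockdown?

The conclusion would rest on a mean taken over conditions, most of which leave no room for a difference. Each such condition drags the mean toward zero, however large the effect elsewhere. Perception researchers meet this with an illusion in which a rubber hand feels like an extra hand. Using a wrong-sided one reduces the sense of owning it, but averaging in touch ratings, which change little, can hide the reduction.

Here the nearly saturating guides are the uninformative questionnaire items. Greater sensitivity in the wine strain might appear only with the weakest guides, leaving a tiny area and a false impression of equality. This happens in bacterial screens. In yeast it is a suspicion to test before claiming equal sensitivity.

Fit both curves with free intercepts and compare fitness at zero predicted strength, or at the weakest shared strength if no guides lie near zero. Do this for all genes, and report hits from either this score or area. Retest important ones individually: a weak guide should separate the strains, while a strong one should impair both. If even the weakest guides saturate in both, sample earlier or report the gene as unresolved.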